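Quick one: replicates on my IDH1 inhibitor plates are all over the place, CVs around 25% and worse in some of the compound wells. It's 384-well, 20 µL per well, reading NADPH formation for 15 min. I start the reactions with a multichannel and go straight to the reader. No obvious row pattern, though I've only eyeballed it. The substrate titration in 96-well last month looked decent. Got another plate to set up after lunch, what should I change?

My best bet is poor mixing and bubbles, since 20 µL barely mixes by itself in a 384-well plate. Start by adding 10 µL of 2× substrate to 10 µL of enzyme plus compound, using reverse pipetting and a small-volume multichannel. Shake for 20 seconds, then spin for 30 seconds at about 1,000 × g before reading.

Next likeliest is enzyme sticking to the plastic, so include 0.01% Tween 20 and 0.1 mg/mL BSA, and use a nonbinding plate. Bring everything to room temperature and fit slopes over the linear stretch, because endpoints pick up your staggered starts. The worse compound wells may reflect precipitation or uneven DMSO delivery. Check the top concentrations for haze, predilute so you transfer at least 2 µL, and match DMSO throughout.

Before committing compounds, run 16 uninhibited wells the old way, 16 the new way, and 16 the old way with NADPH replacing substrate and no enzyme. Scatter in the NADPH wells points to liquid handling or the reader, while scatter only in reactions points to mixing or enzyme loss. Jumpy traces usually mean bubbles.

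If the new CV is under 10%, carry on. Otherwise, check the reader's plate definition and focal height and try 40 µL, or run today's compounds in 96-well.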